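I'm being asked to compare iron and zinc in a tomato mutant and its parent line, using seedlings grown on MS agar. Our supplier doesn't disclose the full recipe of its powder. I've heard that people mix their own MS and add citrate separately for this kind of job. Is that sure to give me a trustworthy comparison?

No, it isn't a guarantee. Mixing my own is workable and tells me what I put in the plates, but it hasn't been shown to be better, and the evidence on citrate comes from Arabidopsis. There, citrate lowers iron in young seedlings and can reveal a mutant's otherwise unclear zinc deficit. With one premix reportedly carrying 50 µM and ours undisclosed, I have reason to test before assuming that a common medium treats both tomato lines alike.

I'll make one batch of standard MS from individual salts, divide it, add citrate to 0, 50 and 100 µM, and bring each portion to pH 5.7. Both lines will go on all three and on our powder, in three replicates, with an early and a later harvest. At each age I'll calculate mutant-to-parent ratios for each metal and test the genotype-by-citrate interaction.

Ratios that change with citrate will mean reporting the phenotype with its citrate level and age. If the powder alone stands apart, I'll look for another ingredient. If all four media agree, I'll carry on with the powder.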